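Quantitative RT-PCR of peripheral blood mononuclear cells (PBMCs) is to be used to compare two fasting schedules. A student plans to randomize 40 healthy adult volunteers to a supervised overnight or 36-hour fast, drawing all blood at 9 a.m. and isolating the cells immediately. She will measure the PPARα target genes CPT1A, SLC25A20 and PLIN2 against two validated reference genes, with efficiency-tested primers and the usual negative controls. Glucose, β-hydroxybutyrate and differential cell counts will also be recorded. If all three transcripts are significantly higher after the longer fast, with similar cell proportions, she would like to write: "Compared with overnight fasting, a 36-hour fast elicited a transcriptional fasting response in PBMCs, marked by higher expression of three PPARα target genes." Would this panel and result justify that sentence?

The sentence requires that a difference in measured transcripts reflect a response of the cells to the longer fast. Extending a fast to 36 hours is expected to raise circulating fatty acids, which reach blood cells and can activate PPARs. CPT1A and SLC25A20 serve mitochondrial fatty acid import, while PLIN2 coats lipid droplets, so the panel suits that physiology. Supervision secures the exposure, and glucose and β-hydroxybutyrate will show whether the groups differ metabolically.

Before the draw, transcript levels could also vary with time of day or between individuals. Sampling everyone at 9 a.m. deals with the first, and randomization with the second. Fasting can move monocytes out of the circulation, changing the pooled RNA without changing any cell's expression, but the claim is conditional on similar cell proportions. A differential count misses finer subsets, although a shift among those would have to be large, or involve cells unusually rich in all three transcripts, to mimic a coordinated rise.

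Once blood is drawn, the cells are washed free of their plasma and induced messages may begin to decay. Immediate isolation limits this, and such decay would tend to shrink the difference. At the PCR step, a fall in reference RNA could make all three targets appear to rise together, but two validated reference genes address that possibility. Tested efficiencies and negative controls cover amplification bias and contamination.

The remaining question is whether the words outrun the readout. These genes also respond to other regulators, including PPARδ, so their rise would not prove that PPARα caused it. The sentence, however, only identifies them as PPARα targets, which they are. Likewise, RT-PCR measures abundance and cannot separate faster synthesis from slower decay, but "transcriptional response" is ordinary usage for altered transcript levels, and "marked by higher expression" states what was observed. Three related genes could not establish a genome-wide program, and none is claimed. The comparator and the cell population are both named.

If the result comes out as described, the panel justifies the sentence. She should run the study as planned and use her wording.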